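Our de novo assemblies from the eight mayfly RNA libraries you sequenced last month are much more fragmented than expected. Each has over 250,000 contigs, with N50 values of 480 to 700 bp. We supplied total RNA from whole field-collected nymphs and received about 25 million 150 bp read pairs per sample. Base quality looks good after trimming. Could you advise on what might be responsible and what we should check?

The likeliest explanation is that the assemblies contain good mayfly transcripts buried among many short contigs from gut contents, weakly expressed transcripts and divergent alleles. Whole wild nymphs carry algae, microbes and parasites, and mayflies can be highly heterozygous, which matters even more if individuals were pooled. Your read depth is normally adequate, and these statistics alone do not mean the data are poor.

Please start by running BUSCO with the insect set and mapping the reads back. Completeness above roughly 80%, mapping above 80% and an ExN50 curve peaking well above 1 kb would indicate usable assemblies. In that case, classify contigs with DIAMOND against a broad protein database, remove clear contaminants, and collapse redundancy with CD-HIT-EST at about 95% identity. Many duplicated BUSCOs after keeping one isoform per gene would point to allelic variation.

If many BUSCOs are fragmented or missing, RNA degradation is the next suspect, since nymphs deteriorate quickly after collection. With poly(A) selection, this produces coverage biased towards the 3' ends of long transcripts. Review the original RNA traces for smearing rather than relying on RIN, because insect 28S rRNA usually splits on heating and runs alongside 18S.

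The other possibility is too little informative sequence. SortMeRNA will measure the rRNA fraction, and fastp will report duplication and insert size. More than about 30% rRNA, or inserts mostly below 150 bp, would substantially reduce your effective coverage. Send us those reports so that we can compare them with the library QC, as new libraries may help more than extra sequencing.

Before paying for either, try rnaSPAdes on one sample, and co-assemble libraries from the same species and population if coverage is low. If you need to recollect, use single nymphs, remove the gut, and freeze them immediately or cut them open into RNAlater. For irreplaceable degraded samples, rRNA depletion with probes suited to insects is the better option.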